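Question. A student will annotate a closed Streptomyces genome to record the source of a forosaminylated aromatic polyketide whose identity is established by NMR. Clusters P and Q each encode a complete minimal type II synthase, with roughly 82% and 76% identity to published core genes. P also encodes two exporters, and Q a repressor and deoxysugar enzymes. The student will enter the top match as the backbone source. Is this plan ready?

Model answer. Misidentification of the compound can be set aside, given the NMR. The weak point is letting a modest lead in conserved sequence decide function. Genes retained across many different pathways probably rank by kinship, which needn't follow chemistry. P may therefore be merely the reference's closer cousin, and the entry would wrongly reduce Q to a sugar supplier.

The plan needs revising, because a producer can trail its rival on all the core genes. The student should locate the five forosamine enzymes, using tblastn with SpnO, SpnN, SpnQ, SpnR and SpnS, and seek a neighbouring glycosyltransferase. If Q holds them, it should be entered as the putative source of the whole molecule, since it needs no borrowed synthase. Findings vary between laboratories, so the assignment must be tested: inactivating Q's chain length factor should abolish production, and restoring the gene should recover it.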